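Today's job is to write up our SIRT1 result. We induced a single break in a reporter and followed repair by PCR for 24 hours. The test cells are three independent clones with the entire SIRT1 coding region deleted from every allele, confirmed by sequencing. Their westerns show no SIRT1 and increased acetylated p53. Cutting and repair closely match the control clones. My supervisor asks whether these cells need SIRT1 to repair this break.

I should report that SIRT1 is dispensable for repair of this break, as measured in these cells. With siRNA I would hesitate, since a pool barely visible on a blot can still supply a single site, and I would have to follow occupancy and H4K16 acetylation at the cut throughout repair. These clones have no coding sequence left, however, so there is no residual SIRT1 to recruit. The ordinary comparison answers the question. I'll plot each clone's repair curve against the controls, show the matching cutting efficiencies, and write the conclusion.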